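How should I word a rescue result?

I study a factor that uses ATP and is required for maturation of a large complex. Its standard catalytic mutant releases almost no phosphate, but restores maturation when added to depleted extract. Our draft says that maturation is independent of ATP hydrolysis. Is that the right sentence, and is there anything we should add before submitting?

I would write, "The mutant supports maturation, suggesting that multiple rounds of ATP turnover are not required." Your version also excludes a single round, which you have not tested. Some catalytic mutants still cleave ATP but then jam with the products inside. They look silent by phosphate release, although their one reaction may be all that a complex needs.

The most useful addition is a single-turnover assay on the purified, mutant-containing complex. Supply alpha-labelled ATP, then denature before separating the nucleotides so that enzyme-bound ADP is counted. Include complex without the factor to reveal contaminating activity. More replicates of your existing assay will not answer this.

To ask whether binding is enough, take complexes stalled before maturation and treat them with buffer, ATP or AMP-PNP, using each version of the factor. Try 1 mM for an hour and compare the mature fractions. AMP-PNP stimulation would support your original sentence, although its failure would not refute it.

Also measure retained factor per core subunit, because a mutant can permit maturation and still be unable to leave.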